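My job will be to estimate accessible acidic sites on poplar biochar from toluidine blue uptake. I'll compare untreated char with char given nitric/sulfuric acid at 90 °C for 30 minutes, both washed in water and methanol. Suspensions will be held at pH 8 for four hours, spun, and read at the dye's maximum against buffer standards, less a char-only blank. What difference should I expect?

The obvious worry is that acidic char will change the pH, but that will be held constant.

I'm less comfortable reading a crude extract against clean standards. Whatever is extracted along with a target can hide it. Sheep nasal swab extracts can inhibit PCR so badly that infected animals test negative until their DNA is diluted.

My extract is the supernatant, and any hidden dye would be booked as occupied sites. I might well see more sites after oxidation, but probably an exaggerated gain. Biochar oxidized this hard can keep releasing brown fragments after washing. They seem to bind dissolved dye, whose peak moves roughly 35 nm to longer wavelengths. My blank contains no dye, so it can't reproduce that.

I won't quote uptake or site counts yet. I'll make a four-hour, dye-free leachate of each char at the working dose, then scan it, the test supernatant and dye alone. I'll also add known dye to the leachate, which should match buffer standards after subtraction if all is well. If the peak moves, following it won't help, since bound and free dye may absorb differently. I'll report the shift and validate extraction of dye from the solid instead.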